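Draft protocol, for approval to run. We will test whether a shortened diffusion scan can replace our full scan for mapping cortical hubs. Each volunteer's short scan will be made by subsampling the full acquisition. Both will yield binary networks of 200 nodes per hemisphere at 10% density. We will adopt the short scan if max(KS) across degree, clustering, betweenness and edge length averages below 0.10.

Comments. Variation between sessions is no concern, since both networks come from one acquisition. However, the acceptance test compares distributions, whereas the intended product is a map. Such tests can pass a copy whose important pieces are in the wrong places, provided that the totals look alike.

Here those pieces are long tracts. In human connectomes, length-matched rewiring of short edges worsens max(KS) more than that of long edges, probably by breaking more triangles, yet long-edge rewiring moves hubs more. If subsampling mainly misroutes long tracts, you could approve a scan that misidentifies hubs. A pass would chiefly vouch for short-range structure, so add separate long-range measurements before running:

1. Rewire a full-scan network with length-matched replacements, shortest-first, longest-first and randomly. Average about 30 runs, and see what degree correlation remains at your 0.10 threshold.
2. For each volunteer, calculate the fraction of full-scan edges recovered below 30 mm, at 30–90 mm and above 90 mm, and the fraction of false edges in each band.
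3. Calculate the degree rank correlation between scans.
4. Make adoption depend on preset limits for that correlation and for recovery above 90 mm.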